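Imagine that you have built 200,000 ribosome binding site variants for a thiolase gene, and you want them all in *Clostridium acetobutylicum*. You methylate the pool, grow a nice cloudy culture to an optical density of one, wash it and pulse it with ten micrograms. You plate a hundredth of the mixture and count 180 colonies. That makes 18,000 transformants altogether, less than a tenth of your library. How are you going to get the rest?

Harvest much earlier, at an OD600 between 0.2 and 0.25. That cloudy culture is tempting because it holds so many cells, but they transform poorly, and you would need dozens of pulses to cover your library. Starting young can bring something like a thousandfold more colonies. Perhaps young cells admit DNA more easily, though that explanation is untested.

Your flask will look thin, so grow five times as much, about 320 milliliters. Wash the cells twice in ice-cold, anaerobic sucrose-phosphate buffer, bring them down to 1.6 milliliters and add DMSO to ten percent. In that state they reportedly survive storage at minus eighty. Pulse 590 microliters with your ten micrograms, allow at least four hours of recovery, and plate dilutions, or you may be staring at a lawn.

Now, the evidence is thin, and some labs do better with this than others. Longer recovery also lets cells divide, which flatters the count. So test early and late harvests yourself, holding final cell concentration and recovery time equal, before you spend your library.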